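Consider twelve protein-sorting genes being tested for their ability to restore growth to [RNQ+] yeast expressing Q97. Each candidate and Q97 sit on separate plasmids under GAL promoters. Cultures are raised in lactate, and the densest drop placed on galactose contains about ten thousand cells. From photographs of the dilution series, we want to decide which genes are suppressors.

Let N be the cells deposited, e the probability of spontaneous escape, and p the probability that the candidate protects a cell in time. For small probabilities, expect N(e + p) colonies, compared with Ne for empty vector.

Both genes start together, and Q97 aggregates within hours, so p can be tiny for a real suppressor. If p were 0.001, our drop would gain just ten colonies. Discarding isolated colonies therefore discards the signal. Instead, count them and look for a repeatable excess over vector.

Uniform growth requires a much larger protected fraction. Time in liquid galactose allows protected cells to arise and multiply, probably as Rnq1 seeds dwindle, although that mechanism is largely inferred.

The procedure follows. Split fresh, matched cultures between lactate and selective 2% galactose overnight, equalize densities, and spot tenfold dilutions on galactose and glucose. Check that preinduced Hsp104 grows evenly and preinduced vector stays inhibited, then call hits mainly from that set. Overnight killing lowers viable N, so glucose spots may differ. Escapers also multiply, so retransform hits and confirm Q97 expression.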